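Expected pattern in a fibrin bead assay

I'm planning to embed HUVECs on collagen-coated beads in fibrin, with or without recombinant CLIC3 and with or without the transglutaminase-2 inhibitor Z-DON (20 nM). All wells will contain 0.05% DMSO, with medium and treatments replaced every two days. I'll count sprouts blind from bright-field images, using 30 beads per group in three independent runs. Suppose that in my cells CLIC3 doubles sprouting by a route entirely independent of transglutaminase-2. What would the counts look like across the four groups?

Let's put ourselves in the place of a HUVEC on a bead. We are transferred into fibrinogen, the gel sets around us, and medium arrives. Z-DON diffuses in over minutes to hours, with the larger CLIC3 following more slowly. Sprouting takes days, so both reach us in good time and are renewed every two days. The 0.05% DMSO is mild and identical in every well.

Does Z-DON make us too sick to sprout? To mimic a full block, it would have to halve our stimulated sprouting. But 20 nM is around the concentration that inhibits purified transglutaminase-2, and far below the micromolar levels commonly used on intact cells. Appreciable poisoning is unlikely, and a general impairment would also show up in the wells with Z-DON alone.

Does it change the matrix we are pushing through? Fibrin assembles through thrombin cleavage, and its crosslinking depends mainly on any factor XIIIa present, which this dose should largely spare. Our own transglutaminase-2 could contribute a little to basal sprouting, but nothing here suggests a large dependence. Even if it did contribute, CLIC3 acts independently and would still double the lower baseline. We should therefore reach imaging healthy and still responding.

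Back at the whiteboard, we expect relative counts of about 1 for vehicle, 1 for Z-DON alone, 2 for CLIC3 and 2 for CLIC3 plus Z-DON. If controls averaged four sprouts per bead, for illustration, we would count roughly four, four, eight and eight. The doubling by CLIC3 should persist with the inhibitor present.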